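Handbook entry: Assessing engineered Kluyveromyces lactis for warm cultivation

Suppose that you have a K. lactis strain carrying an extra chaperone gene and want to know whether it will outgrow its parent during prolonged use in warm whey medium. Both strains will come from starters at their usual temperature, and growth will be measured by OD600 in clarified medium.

1. Choose a temperature that impairs the parent but permits growth, because lethal heat leaves nothing to compare.
2. Preculture five colonies per strain and start each at OD600 0.1 in the heat. This provides independent replicates with equal inocula.
3. Every 24 hours, record OD600 and restart each culture at 0.1 in fresh medium, for about seven passages. This step matters most, because early ties can conceal a useful change. In CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, swapping in Kluyveromyces marxianus ERG1 detectably improves daily density only from passage three. A similar delay is unproven in K. lactis, so this schedule is a starting point.
4. Sample every 2 to 3 hours during the first passage, since similar final densities can mask different rates.
5. Compare strains at every passage with a two-sided Welch's t-test, and plot the daily densities to check that they are levelling off. Passage three is no cutoff for your strain.
6. Keep the modification if it holds a lead once growth is steady.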